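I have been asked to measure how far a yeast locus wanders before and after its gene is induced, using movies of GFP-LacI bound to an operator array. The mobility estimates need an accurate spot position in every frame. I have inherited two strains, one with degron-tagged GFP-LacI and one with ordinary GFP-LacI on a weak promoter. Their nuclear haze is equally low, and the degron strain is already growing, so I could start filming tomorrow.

Equal haze doesn't promise me equally full arrays. Degradation can remove bound LacI, acting as an extra off-rate: Kd,app = (koff + kdeg)/kon, with rate constants for dissociation, degradation and association. LacI lets go slowly, so degron spots could be ten times dimmer or worse. Noisy positions would then look like movement, and compensating for tenfold dimming could take a hundredfold longer exposure. I'll film the stable, weak-promoter strain. Since the penalty may vary between degrons, I'll first compare background-subtracted spots in cells with matched haze, using identical settings.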